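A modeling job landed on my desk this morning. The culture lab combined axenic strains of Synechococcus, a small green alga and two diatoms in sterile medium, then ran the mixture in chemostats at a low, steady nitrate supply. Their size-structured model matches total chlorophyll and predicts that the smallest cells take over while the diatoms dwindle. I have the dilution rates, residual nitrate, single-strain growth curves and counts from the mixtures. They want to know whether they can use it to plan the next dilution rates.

These vessels were stocked with axenic algae in sterile medium, so nothing in them grazes. That settles my one worry about the prediction.

Tiny cells on top, diatoms at the bottom and respectable chlorophyll would make me suspicious in a coastal food-web model. There, giving all sizes of grazer the same low-food refuge can overprotect small cells, and I would try feeding thresholds that increase with grazer volume. Here there is no feeding to put a threshold on. The outflow removes every strain at the same specific rate, and a small cell winning at low, steady nitrate is an ordinary competitive outcome. I'll do the standard chemostat analysis.

First, I'll fit each strain's growth as μ = μmax·N/(K + N), where N is nitrate, μmax is the maximum growth rate and K is the half-saturation constant. The curves need to match the light and temperature of the mixtures.

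Second, I'll let each biomass B change at the rate (μ − D)·B, with D the dilution rate. The nitrate budget is inflow minus outflow minus uptake by all four strains.

Third, I'll calculate each strain's break-even nitrate, N* = K·D/(μmax − D). Any strain whose μmax does not exceed D washes out. Among the rest, the one with the lowest N* should eventually win, provided the feed concentration exceeds that value.

Fourth, I'll convert the mixture counts to biomass and compare them with the simulated time courses, since total chlorophyll cannot identify a winner. Residual nitrate should also approach the winner's N*.

Finally, I'll repeat the calculation at the proposed dilution rates, carrying through the uncertainty in μmax and K and flagging any rates where the ranking is too close to call. If the existing counts and nitrate agree with the model, I'll tell the lab to plan with it as it stands.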